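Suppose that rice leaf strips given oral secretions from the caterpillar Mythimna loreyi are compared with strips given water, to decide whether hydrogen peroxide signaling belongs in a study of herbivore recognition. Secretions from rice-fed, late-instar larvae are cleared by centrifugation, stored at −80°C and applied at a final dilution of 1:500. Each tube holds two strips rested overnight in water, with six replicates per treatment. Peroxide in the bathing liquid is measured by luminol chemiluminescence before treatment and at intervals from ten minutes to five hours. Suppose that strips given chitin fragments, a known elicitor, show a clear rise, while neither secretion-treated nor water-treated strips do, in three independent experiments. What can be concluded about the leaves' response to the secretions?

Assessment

The chitin response shows that these strips can make peroxide and that we can detect it in the bath. It also argues against the overnight rest having left the tissue unresponsive. A burst could fall between samples, but elicitor bursts generally last tens of minutes, so sampling from ten minutes to five hours makes that a lesser concern.

Centrifugation could remove a particle-bound elicitor, and dilution could leave a soluble one below threshold. That limits any conclusion to this preparation and dose, without invalidating the comparison. What stays in the supernatant matters more. Oral secretions mix saliva, gut fluid and digested leaf, and can contain catalase, peroxidases and antioxidants. These share the bath with any peroxide released, and luminol reports only what survives. The chitin tubes contain none of this material, so they cannot show that detection works in its presence.

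Would a 1:500 dilution make that negligible? An antioxidant at one millimolar would fall to two micromolar and be used up as it reacted, although it might blunt a small signal. An enzyme keeps working. Catalase has a rate constant near ten million per molar per second, so an illustrative 50 nanomolar stock, diluted to 0.1 nanomolar, would remove about a thousandth of the peroxide each second. That is a half-life of roughly twelve minutes, short enough to suppress accumulation substantially. Three independent experiments would simply repeat the loss.

We can conclude only that no peroxide rise was detectable in the bath, and should not yet drop peroxide signaling from the study. Masking is a credible risk, though I cannot tell whether it occurred. We should follow a known peroxide spike, matched to the chitin signal, in leaf-free diluted secretions and water over the same period, and compare strips given chitin with and without secretions. If the spike fades faster in secretions, our negative is uninformative. If both signals survive, the leaves probably make no substantial extracellular burst at this dose.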